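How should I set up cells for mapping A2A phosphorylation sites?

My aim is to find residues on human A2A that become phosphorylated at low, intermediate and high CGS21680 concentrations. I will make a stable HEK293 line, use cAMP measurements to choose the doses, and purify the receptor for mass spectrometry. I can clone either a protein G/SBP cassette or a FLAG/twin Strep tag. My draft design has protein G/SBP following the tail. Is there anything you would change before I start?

Move the tag to the N-terminus. Use two protein G domains, a TEV site and SBP (streptavidin-binding peptide) ahead of full-length A2A, or put FLAG/twin Strep there. You need no extra signal peptide.

In stable HEK293 lines, your draft fusion requires around 20 to 30 times as much CGS21680 for half-maximal cAMP production as the N-terminal cassette does. You would be choosing your dose series on an insensitive receptor. Its tight antagonist binding and comparable response at saturation would give you no warning. If you later switch receptor or tag, compare complete agonist curves with an untagged control at similar surface expression.

*Follow-up: Does that guarantee a normal phosphorylation pattern?*

No. You can rely on both N-terminal designs for potent cAMP responses and two-step purification. Normal receptor regulation is not established for either tag position, so describe the sites as those found on tagged A2A. Build the N-terminal line, choose your three doses from its cAMP curve, and scale up the culture generously, because purification recovers little receptor.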